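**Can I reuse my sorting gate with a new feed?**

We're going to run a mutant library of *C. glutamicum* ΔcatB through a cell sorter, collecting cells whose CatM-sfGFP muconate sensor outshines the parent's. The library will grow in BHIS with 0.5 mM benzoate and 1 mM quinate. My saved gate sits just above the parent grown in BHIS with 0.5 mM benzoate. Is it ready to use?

Fluorescence from co-fed cells need not equal the sum of the separate responses. In your strain, quinate heightens the benzoate response despite having no known route to muconate, so ordinary cells can clear that gate.

Grow replicate parent cultures with neither compound, each singly, and both. Calculate E = (F_both − F_quinate)/(F_benzoate − F_neither), where F is per-cell fluorescence. A value above 1, beyond replicate spread, measures the boost your gate overlooks.

Reset the gate on the co-fed parent, sort, and pick your final clones by measuring muconate with LC-MS.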